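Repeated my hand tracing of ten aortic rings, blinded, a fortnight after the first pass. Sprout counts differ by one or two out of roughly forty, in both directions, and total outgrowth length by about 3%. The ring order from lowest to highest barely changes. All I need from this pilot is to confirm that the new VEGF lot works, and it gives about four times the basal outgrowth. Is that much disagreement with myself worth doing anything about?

No, that's good repeatability, and you can go ahead with the new lot. One or two sprouts in forty is 2.5 to 5%, and your length difference is about 3%, against a VEGF response roughly 300% above basal. Tracing error of that size can't change your conclusion. The count differences also run in both directions, which argues against your criteria drifting, and the stable ranking shows that you can reliably tell the rings apart.

A little disagreement is expected when you have to judge faint tips, overlapping sprouts and where the ring edge ends. Rings usually differ from one another by far more than this, so a third pass, a second observer or new software would add nothing useful to a lot check.

All I'd do now is close out the pilot:

- Use the first pass as your result and keep the second as the repeatability check. Averaging them is also fine, provided you still count them as ten rings.
- Record the lot number, concentration, culture day and fold response, so that you have a benchmark for the next lot.
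- Save a couple of traced images with a note of what you counted as a sprout, which will help keep your scoring consistent months from now.
- Freeze the VEGF in single-use aliquots, with carrier protein as the datasheet advises, since repeated thawing costs activity. If you have a long series planned, reserve enough of this lot to finish it.

For your notebook, something like this is enough: "Blinded retracing of ten rings after two weeks agreed within two sprouts and about 3% in total length. The new VEGF lot gave approximately four times basal outgrowth and was accepted for use."

When you move on to experiments with smaller effects, keep the same blinded tracing and put any spare effort into more animals, with rings from each aorta spread across the treatments.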